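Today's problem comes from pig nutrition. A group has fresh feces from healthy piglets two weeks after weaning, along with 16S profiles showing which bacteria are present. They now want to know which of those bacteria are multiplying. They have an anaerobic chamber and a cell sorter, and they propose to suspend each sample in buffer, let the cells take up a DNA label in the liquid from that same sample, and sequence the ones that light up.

The decision that matters most here is the medium. The label, EdU, marks only cells that make DNA during the incubation. With mouse feces, tenfold diluted supernatant gives essentially no labeling in three hours, probably because it cannot support replication. Mixing it equally with reduced brain heart infusion broth, or BHI, brings labeling close to that in pure broth. That knowledge rests on healthy mice in one laboratory, so for piglets you must check the proportion yourself.

Work anaerobically until fixation. Disperse fresh feces 1:10 in PBS reduced with 1 mg/mL L-cysteine. Remove debris at 700 × g for one minute, then pellet the cells at 6,000 × g for three minutes, keeping the supernatant. Blend it with autoclaved, reduced BHI containing hemin to give 0, 25, 50, 75 and 100% broth.

Wash the cells, resuspend them in reduced PBS, and dilute them 1:10 into each blend. Give them 20 µM EdU for three hours at 37°C, alongside tubes without EdU. Fix in 40% ethanol, click every tube with 5 µM far-red azide, wash, and counterstain with SYBR Green.

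Now divide positive events by all DNA-stained cells and subtract the same fraction from the no-EdU tube. Choose the least broth that labels about as well as pure broth. If only pure broth labels, your chemistry works and you should suspect the medium.

Only then book the sorter. The time you need is the target cell count divided by the product of labeled fraction, event rate and recovery. Sequence the starting community, the whole incubated community, the positives and the sheath fluid. Compare positives with the incubated community, since handling shifts composition.

Remember that you fed these cells. You have measured replication potential in your medium, which favors abundant, fast growers. Some bacteria also grow without labeling, so confirm that a taxon can label before interpreting its absence.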